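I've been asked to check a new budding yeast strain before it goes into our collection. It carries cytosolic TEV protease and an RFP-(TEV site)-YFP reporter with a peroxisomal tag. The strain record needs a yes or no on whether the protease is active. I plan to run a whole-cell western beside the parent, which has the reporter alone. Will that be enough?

When would I distrust this blot? I would if I were ranking tags, because fast and slow ones can look equally cut even when RFP imaging tells them apart, although that is known only by eye and for a single reporter. But the record asks only whether the protease works. Cleavage answers that wherever in the cell it happens, and a western shows cleavage perfectly well.

I'll extract both strains by alkaline treatment and boiling, then blot as usual. If the expected fragments appear only with protease, I'll record it as active.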